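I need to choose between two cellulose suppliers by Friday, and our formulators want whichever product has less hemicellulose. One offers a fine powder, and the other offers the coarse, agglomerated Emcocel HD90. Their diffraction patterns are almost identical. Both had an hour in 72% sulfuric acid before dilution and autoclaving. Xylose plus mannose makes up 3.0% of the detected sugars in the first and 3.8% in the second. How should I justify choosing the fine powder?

Most people would run a t-test on those percentages, but the gap could come from undissolved cellulose. Coarse agglomerates can resist an hour's swelling despite similar crystallinity, and the missing glucose inflates hemicellulose's share.

Before choosing, ball-mill and dry both powders, swell portions for one and four hours at room temperature, and finish as before. More glucose with unchanged xylose and mannose shows that an hour was inadequate. Four hours is only a starting point, so check that the corrected polymers total nearly the weighed mass. Rank the suppliers by hemicellulose per dry mass, stating any shortfall.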